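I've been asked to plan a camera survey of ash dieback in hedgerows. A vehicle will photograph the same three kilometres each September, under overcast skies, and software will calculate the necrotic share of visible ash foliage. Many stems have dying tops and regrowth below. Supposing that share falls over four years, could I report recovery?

The route is fixed, but the foliage available to photograph isn't. An average can move merely because its contributors change. I remember that pooled lung-capacity equations show a flattened decline with age, probably because the ancestry mix behind them varies from young to old.

My equivalent would be crowns dropping out of the pictures while basal sprouts fill them. I might then report recovery as the stems died.

On saplings, very vigorous shoots with more than 20 leaves can have much less necrosis and spring mortality than ordinary ones. That finding is tentative and unexplained, so I need to check it in hedges. I'll tag two ordinary branch terminals per stem on a subset, record crown dieback, and score vigorous sprouts as their own class. Real improvement should show in the ordinary shoots too.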